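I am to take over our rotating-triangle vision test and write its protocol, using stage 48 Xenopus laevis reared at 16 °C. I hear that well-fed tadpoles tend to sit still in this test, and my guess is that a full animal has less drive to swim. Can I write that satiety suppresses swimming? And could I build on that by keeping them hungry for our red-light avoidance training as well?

I can write that satiated tadpoles often move too little in the pattern test to be assigned a direction, attributing this to practical experience. I can't state satiety as the cause. It is plausible, but a single glance could also miss intermittent swimmers.

Nor can I extend the idea to avoidance training, where experience is that hungry tadpoles fail to learn.

My protocol will specify 24 hours without food before the triangles, described as workable rather than optimal. For training, I will feed directly beforehand and leave food in every arena.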